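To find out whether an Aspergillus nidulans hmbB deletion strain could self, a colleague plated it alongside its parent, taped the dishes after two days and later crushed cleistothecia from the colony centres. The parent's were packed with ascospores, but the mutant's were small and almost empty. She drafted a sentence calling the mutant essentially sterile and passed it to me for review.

The tape matters here, because hmbB mutants apparently need intermediate oxygen restriction, although the parent fruits regardless. Simply leaving ordinary plates untaped will also give nearly barren bodies. She should repeat with 40–45 mL of agar per 9 cm dish, unsealed throughout, and search the colony perimeter for normal-sized cleistothecia. Spores take four to six weeks to become plentiful and lose viability meanwhile, so week four is a sensible harvest. This rests on little evidence, so she should run both other setups alongside before rewriting her sentence.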